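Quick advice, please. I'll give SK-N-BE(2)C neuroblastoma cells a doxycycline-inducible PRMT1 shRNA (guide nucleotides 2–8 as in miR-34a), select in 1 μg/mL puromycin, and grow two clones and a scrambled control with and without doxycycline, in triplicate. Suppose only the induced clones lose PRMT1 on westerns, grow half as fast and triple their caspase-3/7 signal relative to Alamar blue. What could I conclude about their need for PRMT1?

Let's draw two arrows from the induced guide. One leads to PRMT1 cleavage. The other leads to miR-34a targets, because nucleotides 2–8 largely determine microRNA recognition. Those targets include MYCN, BCL2, E2F3 and CDK6, and our cells are MYCN-amplified.

Now we compare sizes. An expressed hairpin can supply roughly thousands of guides per cell, comparable to an abundant microRNA. Repressing several growth and survival genes by a rough 20–50% each could plausibly halve growth and trigger apoptosis over the same days that PRMT1 disappears. Both clones share that seed, while the scrambled control lacks it, so our controls exclude doxycycline toxicity but cannot separate the arrows.

We might also inflate the caspase ratio if Alamar blue reduction falls per cell. It would have to fall threefold to explain everything, so some real apoptosis is likelier.

We can conclude that this hairpin impairs growth and probably promotes apoptosis, but we cannot conclude that the cells need PRMT1. Mimicking miR-34a could produce the whole result. We should test rescue with shRNA-resistant PRMT1, hairpins with unrelated seeds, and a seed-preserving control with positions 9–11 mismatched. If that control spares PRMT1 yet still harms the cells, the seed is implicated.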